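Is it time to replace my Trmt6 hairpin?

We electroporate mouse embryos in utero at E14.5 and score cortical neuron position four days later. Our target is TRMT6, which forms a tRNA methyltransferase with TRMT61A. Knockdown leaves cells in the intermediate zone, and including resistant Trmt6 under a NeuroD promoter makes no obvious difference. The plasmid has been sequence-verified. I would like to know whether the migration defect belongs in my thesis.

Before replacing anything, repeat the rescue with Trmt61a on a second NeuroD plasmid. TRMT6 works within a complex, and endogenous TRMT61A may not suffice to assemble the protein you add. Failure with TRMT6 alone cannot tell you that the hairpin is off-target.

Electroporate the hairpin with empty vector, with each subunit separately, and with the two together. Include a scrambled control, plus TRMT61A and the pair without knockdown, since overexpression might itself shift neurons. Try closely spaced Trmt6 concentrations with the partner present, because a modest change can separate partial from full rescue, and keep the lowest that works fully. Stay with your four-day interval, as delays may disappear postnatally.

Judge each group against both scrambled and knockdown brains. Normal positioning with only the pair, backed by a similar defect after Trmt61a knockdown, would make a good thesis result.

I am extrapolating from limited cortical evidence on a different complex. Before using more mice, express TRMT6 in cultured cells with and without TRMT61A, and compare soluble and total protein.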